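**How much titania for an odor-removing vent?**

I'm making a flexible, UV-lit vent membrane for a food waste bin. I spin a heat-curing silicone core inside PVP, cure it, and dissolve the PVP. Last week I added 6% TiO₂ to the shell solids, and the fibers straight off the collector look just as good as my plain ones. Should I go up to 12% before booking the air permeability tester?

**Best answer:** Cure and fully wash what you have, then test its airflow beside several plain mats before adding more. The PVP keeps fibers looking perfect even when their cores won't survive its removal. With ZnO, this recipe can yield an almost impermeable sheet that retains very little oxide. Whether TiO₂ does the same is not established, so look for merged fibers after washing. Odor removal won't settle it, because a sealed surface can still be photocatalytic.

The safer order is to add the oxide last. Spin with plain PVP onto mesh at 100 °C, hold it at that temperature for 24 hours, and rinse three times in ethanol. Submerge the supported mat in isopropanol containing 0.1–0.35 mg/mL oxide, supplying 4–14% of the mat's weight. Divide the oxide mass by the concentration to get the volume, so 4 mg at 0.2 mg/mL needs 20 mL. Illuminate for two hours at 365 nm and 5 mW/cm², rinse, and dry.

Those are ZnO settings, so confirm that your titania stays attached and the vent still passes air.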